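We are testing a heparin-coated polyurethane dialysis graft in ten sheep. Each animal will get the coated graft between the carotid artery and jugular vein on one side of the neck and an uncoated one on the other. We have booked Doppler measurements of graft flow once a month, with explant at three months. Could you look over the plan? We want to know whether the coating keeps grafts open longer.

I would give each sheep one graft and leave its other jugular alone. Either material can provoke narrowing where it joins the vein, so your layout endangers both main drains of the head. In goats, this can cause brain edema and cost the animal within about a month. Reports differ between labs, and sheep may have different collateral drainage, so check by scanning both jugulars weekly and examining the brain after any early death.

Randomize material and side, with five sheep per material. That will show feasibility, but comparing patency will take more animals, and the grafted vein can still narrow.

If you must pair, agree on neurological humane endpoints and follow a few sheep past week four first. Provisionally allow for losing a third, which means enrolling fifteen to finish ten. Call the veterinarian promptly if both veins narrow, however good the flow. A swollen head, dullness or any neurological sign is an emergency.

Finally, count every implanted graft, because dropping sheep lost to stenosis flatters patency.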